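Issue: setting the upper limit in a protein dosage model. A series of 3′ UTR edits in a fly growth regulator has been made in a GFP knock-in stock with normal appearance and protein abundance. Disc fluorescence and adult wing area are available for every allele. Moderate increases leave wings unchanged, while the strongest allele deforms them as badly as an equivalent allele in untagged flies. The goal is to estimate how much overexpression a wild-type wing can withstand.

The tag has been checked against native protein only at normal and extreme doses, where lost activity is easiest to miss. A weakened fusion can support normal growth and still wreck a wing when hugely overproduced. In between, it can hide defects that native protein would cause, so your fitted limit could be too high.

Before fitting, recreate the moderate alleles by injecting untagged flies. Recombination will not practically remove a tag that close. Rear both series with their parents, and confirm by RT-qPCR that each edit shifts mRNA similarly in the two backgrounds.

For each allele, take the dose from tagged discs as (mutant signal − background) / (parent signal − background), matching stage and cell type. Take the response from wing area in the corresponding untagged mutant, relative to its own parent. Fit the limit to those paired values.

Plot the tagged wings alongside. If their defects begin at a higher dose, suspect tag interference. Its frequency is unknown, and if a moderate allele affects both backgrounds alike, your existing wing measurements can be used.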